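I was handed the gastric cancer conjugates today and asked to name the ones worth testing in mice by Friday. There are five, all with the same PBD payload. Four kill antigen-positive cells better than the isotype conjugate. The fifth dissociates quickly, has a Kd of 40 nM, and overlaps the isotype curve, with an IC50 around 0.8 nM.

Could that assay even have detected targeting? I calculate occupancy as 0.8/(0.8 + 40), about 2%, when background killing takes over. So I cannot use it even as a pass/fail filter. Quick release might actually improve tumor penetration and prolong circulation, although the evidence is limited. I will keep all five if conjugate quality, specific binding and internalization hold up. I will request equimolar, loading-matched xenograft arms, isotype included, with threefold dose reductions. After at least three weeks of blood sampling and seven of watching for regrowth, I will pick on low-dose durability and tolerability.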